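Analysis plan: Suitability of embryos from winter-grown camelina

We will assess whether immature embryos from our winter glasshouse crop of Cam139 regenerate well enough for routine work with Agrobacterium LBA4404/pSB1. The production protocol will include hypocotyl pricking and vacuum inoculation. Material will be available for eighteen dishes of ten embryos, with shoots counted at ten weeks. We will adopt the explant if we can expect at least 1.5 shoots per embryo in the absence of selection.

The primary estimate will come from embryos that are both pricked and inoculated. With this line and strain, the combination gives more than double the unselected shoots of pricking alone. An uninoculated count reduced for infection damage would therefore understate performance and could wrongly fail the explant.

Six dishes will be assigned at random to the production protocol and six to pricking only. Both sets will regenerate with 150 mg/L Timentin and no hygromycin. For each dish, we will divide shoots by the ten starting embryos, then report group means and scatter. Only differences larger than that scatter will be accepted, and this comparison will not tell us whether bacteria, media or handling caused them.

The remaining six dishes will give a rough, separate estimate of transgenic yield, which extra shoots do not guarantee. After pricking and inoculation, they will receive hygromycin at 50 mg/L and then 25 mg/L, for two weeks each. Every survivor will be screened.

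We will adopt the explant if the unadjusted mean of the inoculated, unselected dishes reaches 1.5.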